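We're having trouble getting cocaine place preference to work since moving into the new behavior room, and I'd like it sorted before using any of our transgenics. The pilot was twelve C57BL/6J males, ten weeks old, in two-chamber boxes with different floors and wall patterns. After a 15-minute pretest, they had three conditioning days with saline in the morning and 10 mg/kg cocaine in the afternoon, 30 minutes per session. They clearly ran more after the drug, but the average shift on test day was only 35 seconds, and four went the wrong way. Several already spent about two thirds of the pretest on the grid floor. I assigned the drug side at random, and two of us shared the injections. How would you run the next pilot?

I'd fix the floor bias first. The extra running shows that the cocaine is active, but mice already spending two thirds of their time on the grid have little room to shift toward it, and random assignment mixes them with mice that have plenty. Split your existing scores by drug-paired floor. If the grid-paired mice account for most failures, that's your likely answer. Check by injector and box too, though the groups will be small.

For the next pilot:

1. Balance the boxes using a few drug-free mice. Adjust the floors until the group averages about 45 to 55% per side. Match the lighting at around 15 to 30 lux, add white noise, and alternate box orientation to reveal any pull from doors or vents.

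2. Handle the mice for three to five days, and allow an hour in the room before sessions. Have one person do all injections, since handling stress can mask reward.

3. Give one habituation session, then a 20-minute pretest the next day. Set an exclusion rule beforehand, such as over 70% on one side.

4. Counterbalance the assignments so half get cocaine on each floor and baseline time on the drug side averages 50%.

5. Run four conditioning days at 15 mg/kg intraperitoneally, with 20-minute sessions starting immediately after injection. Keep saline in the morning, at least four hours earlier. Your 10 mg/kg normally works, so return to it if you expect enhanced preference in the transgenics.

6. Test drug-free 24 hours later, matching the pretest's duration and time of day, ideally midway between the conditioning times.

I'd use twelve new cocaine mice and eight saline-only controls, looking for a shift of roughly 150 seconds or more, with controls near zero. If the floors won't balance, pair cocaine with each mouse's less preferred side and assign controls identically, since regression to the mean alone produces a shift. If preference remains weak in balanced boxes, alternate cocaine and saline over eight days at the same hour.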